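**When full-length DNA fibres may hide fork degradation**

In fork protection assays, conventional DNA fibres can show no tract shortening even while nascent single-stranded DNA accumulates. Calling those forks protected from length alone could miss degradation. In MRC5SV40 fibroblasts stalled with 2 mM hydroxyurea, inhibiting RAD52 with 50 µM epigallocatechin raises early nascent single-stranded DNA, seen by native IdU staining, without significantly shortening conventional tracts. With an S1 nuclease protocol, inhibited cells have shorter tracts than uninhibited cells. The MRE11 inhibitor mirin reverses both this shortening and the rise in staining.

MRE11 probably removes one nascent strand of a reversed fork, leaving the other to keep the tract looking full length until S1 digests it. Alternatively, S1 could cut parental DNA at daughter-strand gaps widened by MRE11. Digestion is a likely but not established reason that the protocols disagree, since the S1 protocol also adds permeabilisation, warm acidic buffer, scraping and pelleting.

To settle this in your cells, run direct spreading, a buffer-only mock digest and an S1 digest side by side, on control and perturbed cultures. Copy the whole protocol before varying it. After labelling and stalling, permeabilise for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). Digest with 20 U/mL S1 for 30 minutes at 37°C. Wash with S1 buffer, then 0.1% BSA in PBS, and scrape, pellet and spread. Sample before double-strand breaks accumulate, within four hours of hydroxyurea in these fibroblasts.

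If perturbed cultures have shorter tracts than controls only with S1, their tracts contain single-stranded DNA that direct spreading misses. Shortening that appears with the mock digest but not with direct spreading points to handling. Rescue by 50 µM mirin supports MRE11 dependence, but neither rescue nor native staining identifies the structure that S1 cuts. Judge rescue in the S1 samples, as mirin shortens conventional tracts in these RAD52-inhibited fibroblasts.

Don't assume that the fibre result carries over to RAD52 knockdown, other cell lines, other stalling agents or other fork protection defects. When conventional fibres already show mirin-sensitive shortening, as in BRCA2-deficient cells, you don't need S1 to detect degradation. When nascent single-stranded DNA rises but tracts stay full length, try S1 alongside the mock digest and direct spreading before calling the forks protected.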